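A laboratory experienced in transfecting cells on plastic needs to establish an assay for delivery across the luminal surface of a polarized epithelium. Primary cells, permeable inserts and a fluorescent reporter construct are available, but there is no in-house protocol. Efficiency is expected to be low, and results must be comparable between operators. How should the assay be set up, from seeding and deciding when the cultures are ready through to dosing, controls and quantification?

Build the assay around a fixed apical dose on mature, verified cultures, with imaging to establish which cells are positive before relying on flow cytometry for the percentage. At low efficiency, a few damaged or poorly polarized cells can account for the entire signal.

Assuming airway cells, seed passage 1 to 3 cells at about 150,000 to 250,000 per cm² on collagen-coated, 0.4 µm clear polyester inserts. At confluence, remove the apical medium and differentiate for about four weeks, feeding basally three times weekly. Intestinal or renal cells usually stay submerged and mature sooner. Avoid overseeding, which can leave cells piled above the junctions.

Set acceptance criteria in a pilot: a stable, blank-corrected resistance (often above 300 ohm cm² for airway), low fluorescent dextran passage, and beating cilia where relevant. On a sister insert, check for continuous ZO-1 and inspect orthogonal views for piling, which barrier tests miss.

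Wash the surface three times with warm PBS containing calcium and magnesium the day before dosing, and once just beforehand. For a 12 mm insert, start with 0.25, 1 and 2 µg of plasmid in your usual carrier, in 100 to 200 µl for four hours. Remove it, rinse, and read at 48 hours, or 24 for mRNA. Measure resistance before and after dosing to catch carriers that open junctions.

Include untreated, carrier-only and naked construct controls, plus cells on plastic to prove the preparation works. An EGTA-pretreated insert shows whether junctions limit access. Use three inserts per condition and at least three donors, treating donors as the biological replicates.

Take confocal stacks of preselected fields away from the rim, stained for nuclei, ZO-1 and cell outlines. Locate each positive in orthogonal views. Report integrated positives as a percentage of integrated cells, tallying overlying and ambiguous cells separately. Overlying positives may have been transfected within the sheet and then expelled, so check untreated inserts, earlier time points and apical washes before calling them artifacts.

If overlying cells contribute little with your carrier, use flow routinely. Dissociate, gate on live single cells against the carrier-only control, and aim for at least 100 positive events, or 100,000 cells at 0.1%. If positives are too scarce, switch to luciferase for sensitivity, though it also ignores cell position. Finally, have all operators dose the same batch once, using one written wash procedure, coded samples and shared gates and scoring rules.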